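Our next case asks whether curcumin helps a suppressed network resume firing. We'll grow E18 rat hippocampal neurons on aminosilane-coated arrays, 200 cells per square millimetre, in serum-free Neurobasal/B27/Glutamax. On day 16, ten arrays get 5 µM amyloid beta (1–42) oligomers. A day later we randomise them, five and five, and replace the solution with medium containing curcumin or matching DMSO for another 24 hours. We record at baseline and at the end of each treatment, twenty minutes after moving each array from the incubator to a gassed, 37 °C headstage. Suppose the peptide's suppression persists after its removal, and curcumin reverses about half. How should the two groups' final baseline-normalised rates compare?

We expect the curcumin arrays to finish at a higher normalised rate, about halfway between the DMSO group and full recovery. If, for illustration, the peptide lowers firing to 40% of baseline, the DMSO arrays should stay near 40% while the curcumin arrays reach roughly 70%.

Because the suppression outlasts the peptide, washout alone restores little, and the gap between the groups measures what curcumin adds. We might wonder whether carrying the arrays and replacing their medium could produce that gap, since both can alter firing. However, the disturbance from moving largely settles over minutes, and we wait twenty on a warm, gassed stage, while the medium change is a full day old by the recording. Above all, handling would have to affect the groups differently, and our randomised arrays get the same moves, exchanges and solvent on the same schedule. Any remaining disturbance could nudge both rates, but would not separate them.

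We can therefore read the higher rate as a partial restoration of firing by curcumin.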